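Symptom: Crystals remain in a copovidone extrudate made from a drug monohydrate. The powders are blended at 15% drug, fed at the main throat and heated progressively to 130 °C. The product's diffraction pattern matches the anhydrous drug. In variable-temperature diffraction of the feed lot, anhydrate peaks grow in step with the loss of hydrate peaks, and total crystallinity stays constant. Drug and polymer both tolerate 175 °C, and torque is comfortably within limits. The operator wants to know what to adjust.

A quick diagnosis might blame the single powder feed and lead to a needless rebuild of the line. Preblending is a problem when a hydrate becomes briefly disordered on losing water and recrystallizes before the polymer softens. Such a drug can benefit from being fed separately into a cooled melt, just ahead of a kneading block.

This lot keeps its crystallinity throughout dehydration. It passes directly from one crystal form to another, leaving no disordered material to capture. Treat the residue as ordinary undissolved drug and keep the preblend.

1. Raise the mixing zones in steps of about 10 °C to help the anhydrate dissolve. Keep the measured melt temperature below 175 °C.
2. Vent the released water, and let each condition reach steady state before sampling.
3. If crystals survive, add kneading or lengthen the residence time.
4. If they still survive, lower the drug loading.

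Examine each sample by polarized light microscopy, which detects traces that diffraction misses. Adopt the mildest setting that gives a crystal-free strand with acceptable assay and impurity levels.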